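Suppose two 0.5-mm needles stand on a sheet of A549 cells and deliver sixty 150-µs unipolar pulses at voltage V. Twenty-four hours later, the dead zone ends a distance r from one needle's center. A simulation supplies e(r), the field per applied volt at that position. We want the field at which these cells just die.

Computing V × e(r) immediately risks using both the wrong field and the wrong radius. Cells die wherever the field exceeds a threshold, so that product equals the threshold under two conditions. First, e must hold throughout pulsing, yet cathode bubbles can change it unpredictably from about 100 µs upward. Hence widen the cathode, resimulate, and measure at the thin anode. Second, r must mark the killing boundary. Since e scales roughly as 1/r, 20% shrinkage through detachment and repopulation adds 25%. Hence stain at 2–4 hours. Labs' findings are mixed, so check for gas and compare staining times yourself.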